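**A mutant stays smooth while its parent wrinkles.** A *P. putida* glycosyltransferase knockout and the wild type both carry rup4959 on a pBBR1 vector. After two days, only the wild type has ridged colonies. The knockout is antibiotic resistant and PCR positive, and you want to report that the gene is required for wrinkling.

Rule out plasmid damage, which both tests can miss. Limited evidence indicates that electroporation can rearrange these plasmids, whereas conjugation preserves them. Extract the plasmid and compare its digest with the original. Cure the knockout by growth without selection, confirming loss in sensitive colonies by extraction. Reintroduce the stock plasmid through triparental mating with an *E. coli* donor and pRK600 helper. Examine at least 50 exconjugants after 48 hours at 30°C. If all wrinkle, suspect the previous plasmid. If they remain smooth, complement the knockout before crediting the gene.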